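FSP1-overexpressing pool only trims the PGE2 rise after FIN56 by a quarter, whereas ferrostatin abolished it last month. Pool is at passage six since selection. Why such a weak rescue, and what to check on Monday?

My first suspect is uneven or fading FSP1 expression, since low expressers in a pool can still die and release PGE2. Ferrostatin reaches every cell, and it can lower basal PGE2 release too, which may have exaggerated its rescue. FIN56 also depletes CoQ10, which FSP1 needs, so even good expression may give only partial rescue.

On Monday, I'd check these in order:

- Look at expression per cell by immunofluorescence or flow, and blot against empty vector and an early passage. If it's patchy or reduced, thaw an early vial, reselect or sort. Check that there's no N-terminal tag, which blocks the myristoylation FSP1 needs.
- Run FIN56 and RSL3 dose responses in both pools, each against its own vehicle baseline. Good protection against RSL3 but little against FIN56 suggests limiting CoQ10, in which case RSL3 is the better inducer for this test. For human FSP1, about 3 µM iFSP1 should reverse the protection.
- Include 1 µM ferrostatin-1 on that plate, because last month's result isn't a matched comparison. Judge rescue against ferrostatin alone. If FIN56 still raises PGE2 by the usual fold over that baseline, the apparent rescue could just be general suppression. If ferrostatin no longer prevents death, check the FIN56 stock, dose and serum lot.

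Measure death and PGE2 from the same wells, with a medium blank. If both fall by a quarter, protection is simply incomplete. If the cells survive but PGE2 stays high, test COX dependence with indomethacin and use C11-BODIPY to judge rescue, since PGE2 is only an indirect readout of ferroptosis.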